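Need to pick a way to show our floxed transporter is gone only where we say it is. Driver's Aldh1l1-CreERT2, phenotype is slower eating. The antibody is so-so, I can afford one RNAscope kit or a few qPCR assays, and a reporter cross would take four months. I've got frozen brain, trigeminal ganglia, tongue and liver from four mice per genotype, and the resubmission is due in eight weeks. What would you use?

I'd use qPCR, centered on a genomic assay for the recombined allele. It fits your deadline and detects deletion in a small cell population, which bulk mRNA or a mediocre antibody would miss.

- Order assays for the recombination junction, the intact floxed region and an unaffected reference locus. SYBR primers keep this cheap.
- Run all four tissues from all eight mice in triplicate, with about 20 ng DNA per well. Dilute knockout brain DNA into control DNA to establish your detection limit.
- Cut each tissue with a fresh blade, brain last, and save some for RNA and sections. With any money left, measure transcript using a primer inside the floxed exon.

Be prepared for deletion outside the brain. This driver is active in liver and can recombine in satellite glia and in Schwann cells of tongue nerves. Use Cre-negative tissue as your negative, since knockout tongue may well be positive. Nerves are a small part of the tongue, so even a weak signal there could mean substantial Schwann cell deletion. Any of these could affect eating, as could enteric glia, which you haven't sampled.

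RNAscope is better if reviewers explicitly want cell identity, but the probe must sit within the deleted sequence. A short exon may need BaseScope, so check before ordering. Skip the reporter cross, which is too slow and doesn't report your allele.

If peripheral tissues are positive, report that, describe the knockout as targeting Aldh1l1-expressing cells, and say whether those tissues normally express the transporter.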